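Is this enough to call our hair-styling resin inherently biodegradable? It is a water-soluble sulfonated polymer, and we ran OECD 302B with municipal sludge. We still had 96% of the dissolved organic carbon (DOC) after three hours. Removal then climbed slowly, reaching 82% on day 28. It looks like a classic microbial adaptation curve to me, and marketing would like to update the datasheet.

Best answer: Not on DOC alone. A resin can stay dissolved at first, then split into fragments that cling to flocs or glassware. That also produces a slow curve, and true biodegradation could be far below 82%. For now, the datasheet should say "82% DOC removal" and explain that sorption was not excluded.

Ask your laboratory for manometric respirometry with initial and final DOC measured in the very same bottles. Specify inherent-test loading, meaning 100–500 mg/L washed sludge solids and 2.5–4 mg solids per mg resin carbon. Run replicates for 28 days in darkness at a constant 22–25 °C, with CO₂ traps, sufficient headspace oxygen, blanks, and reference and toxicity controls.

Oxygen consumed in grams is 32ΔPV/(8.314T), in SI units with V as headspace volume. Subtract the blank, divide by theoretical oxygen demand, and look for at least 60%. Falling short while DOC removal stays far higher points to removal without mineralization, so follow up on the monomers and residues.

Your resin may well pass, as evidence for the overestimate is narrow. This adaptation hasn't been ring-tested, though, and passing won't show that every component degrades.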